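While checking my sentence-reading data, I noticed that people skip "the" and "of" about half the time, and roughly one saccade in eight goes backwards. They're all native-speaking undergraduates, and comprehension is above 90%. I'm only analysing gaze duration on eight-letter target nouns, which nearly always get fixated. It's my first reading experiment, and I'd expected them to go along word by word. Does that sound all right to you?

Yes, that's normal skilled reading. Short function words are skipped about half the time or more, because readers can identify them while still looking at the previous word. About 10 to 15% of saccades normally go backwards, so one in eight is typical. Eight-letter nouns are rarely skipped, and your comprehension scores show that people are reading properly.

You can go ahead with the usual gaze duration analysis:

1. Sum the fixations on the target from first entering it until first leaving it in either direction. Later returns don't count.

2. Treat targets skipped on the first pass as missing rather than zero, even if the reader comes back to them.

3. Remove trials with a blink or track loss on the target. It's common to merge fixations under 80 ms with a neighbour within one character, then drop any remaining under 80 ms or over 800 ms.

4. Fit a mixed model with participants and items as random effects, usually on log durations.

Expect mean gaze durations of roughly 250 to 350 ms, depending on frequency and predictability. Report the target skipping rate for each condition alongside them, as reviewers will look for it.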